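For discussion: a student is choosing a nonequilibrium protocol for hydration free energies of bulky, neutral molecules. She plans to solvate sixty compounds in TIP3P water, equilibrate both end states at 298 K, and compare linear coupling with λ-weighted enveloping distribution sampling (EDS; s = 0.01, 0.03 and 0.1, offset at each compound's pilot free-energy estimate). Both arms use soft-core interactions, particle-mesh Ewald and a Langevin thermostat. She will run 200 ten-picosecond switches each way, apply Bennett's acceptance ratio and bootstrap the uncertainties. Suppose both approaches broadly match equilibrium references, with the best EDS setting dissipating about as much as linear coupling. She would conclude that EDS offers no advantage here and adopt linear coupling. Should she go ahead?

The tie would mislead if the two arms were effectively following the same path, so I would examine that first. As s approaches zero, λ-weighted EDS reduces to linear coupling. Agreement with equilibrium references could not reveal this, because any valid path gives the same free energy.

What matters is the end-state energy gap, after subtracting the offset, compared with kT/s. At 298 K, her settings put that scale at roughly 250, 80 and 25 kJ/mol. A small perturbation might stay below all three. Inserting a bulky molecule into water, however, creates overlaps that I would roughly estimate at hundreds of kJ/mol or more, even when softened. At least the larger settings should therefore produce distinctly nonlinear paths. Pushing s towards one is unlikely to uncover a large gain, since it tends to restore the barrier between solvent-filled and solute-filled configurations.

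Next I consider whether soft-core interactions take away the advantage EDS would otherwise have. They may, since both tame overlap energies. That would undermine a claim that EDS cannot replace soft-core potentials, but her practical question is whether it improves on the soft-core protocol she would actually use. Keeping soft cores in both arms is therefore sensible.

Her paths are nonlinear, but do they bend in a helpful direction? Fast insertion dissipates work when water lingers inside the growing solute and is expelled late. EDS weights the coupled state's forces against the decoupled state's by λ/(1−λ) times exp[−s(ΔU−E)/kT], where ΔU is the coupled minus decoupled energy and E is the offset. Lingering water makes ΔU large, so every positive s weakens the repulsion just when it is needed. A negative s reverses this, pushing harder on lagging configurations and drawing ΔU towards E. The offset then acts as a target, which should travel between the end states instead of sitting at the free-energy estimate. That should open the cavity earlier, although only a trial will show how much work it saves.

She should not yet conclude that EDS offers no advantage. I would have her repeat the dissipation comparison with two changes. First, make s negative, with a magnitude of several kT divided by the span of ΔU across both end states. Second, move E linearly between the two end-state means of ΔU, counting its motion in the work and adding the final offset back to the free energy.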